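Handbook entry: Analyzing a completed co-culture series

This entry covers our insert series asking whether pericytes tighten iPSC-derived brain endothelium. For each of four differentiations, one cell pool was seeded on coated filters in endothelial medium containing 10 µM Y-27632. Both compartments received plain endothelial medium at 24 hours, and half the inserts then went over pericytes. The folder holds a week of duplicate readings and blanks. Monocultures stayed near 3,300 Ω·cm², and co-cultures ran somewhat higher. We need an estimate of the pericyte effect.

Use the ordinary paired comparison. A pericyte gain can mislead when endothelial cells are replated without ROCK inhibitor, because recovery from plating stress then passes for induction. These cells all had the inhibitor for their first day, and the controls remained high and stable, so the baseline is sound.

1. Subtract the blank from each resistance and multiply by filter area. This removes the contribution of the filter and medium and gives TEER in Ω·cm².
2. Average the duplicates within each condition and differentiation, because filters from one pool are not independent replicates.
3. Tabulate absolute peaks, so that readers can judge the control for themselves.
4. Divide each time course by its own differentiation's monoculture peak, which makes batches comparable.
5. Calculate the co-culture peak minus the monoculture peak for each differentiation. Report the mean of the four differences with its confidence interval, since a modest gain may be uncertain.
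6. Describe a consistent gain as further paracellular tightening in this line. Make no claim about transcytosis, which resistance does not measure. No additional plating controls are needed.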